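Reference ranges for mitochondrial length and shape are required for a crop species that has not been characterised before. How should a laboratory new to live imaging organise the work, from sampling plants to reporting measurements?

Choose the label first. Reference ranges are best taken from unstained plants stably expressing a mitochondrial fluorescent protein, ideally checked with a differently targeted one. MitoTracker Red can make Arabidopsis mitochondria look longer, a bias that repeat batches won't reveal. Whether other dyes and species behave alike is uncertain.

Start with one tissue and growth stage, and run a pilot before collecting reference data. Young root or leaf epidermis is usually easiest. Practise on an Arabidopsis mitochondrial GFP line, where lengths of roughly 0.5 to 2 µm are typical.

If transformation is impractical, try 50 to 200 nM MitoTracker Orange for 15 to 30 minutes, choosing the lowest usable dose. Compare doses and, if possible, GFP lengths in stained and mock stained tissue transiently expressing a reporter. Include unstained tissue to identify autofluorescence.

Sample at a fixed time of day with matched light history, mount with a spacer and image within ten minutes, since bright light, compression and hypoxia change morphology. Use a confocal with a 60x water objective, pixels of 80 to 100 nm and low laser power. Take short, fast stacks, rejecting cells that have stopped streaming.

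Pilot with about ten plants, measuring five to ten cells each. Validate segmentation in Fiji against hand tracing, then freeze the protocol. A sensible main study is 30 to 40 plants across three independent sowings, although formal reference limits for individual plants conventionally need about 120.

Report medians and percentile ranges for length, area, aspect ratio and circularity, with confidence intervals that treat plants as the replicates. State the cultivar, cell type, growth conditions, label and resolution, and archive the raw images and macro. Describe dye-only ranges as those of stained mitochondria, which may overestimate native length.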